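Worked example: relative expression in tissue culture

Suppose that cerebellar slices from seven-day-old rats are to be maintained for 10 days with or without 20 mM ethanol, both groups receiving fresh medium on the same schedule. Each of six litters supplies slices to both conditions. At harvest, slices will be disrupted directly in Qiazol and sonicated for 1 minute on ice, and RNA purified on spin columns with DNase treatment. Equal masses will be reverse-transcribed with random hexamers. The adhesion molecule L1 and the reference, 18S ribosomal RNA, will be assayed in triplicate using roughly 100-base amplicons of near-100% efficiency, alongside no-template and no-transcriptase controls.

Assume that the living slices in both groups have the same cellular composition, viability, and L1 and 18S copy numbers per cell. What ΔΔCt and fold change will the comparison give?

With equal L1 and 18S copies per cell and the same cellular composition, the two groups begin with the same ratio of target to reference. A shift could arise only if processing altered that ratio differently in the two conditions.

One candidate is poorer RNA integrity in ethanol-treated slices. This would not necessarily cancel on normalisation, because ribosomal RNA and messenger RNA can decay at different rates. However, viability is equal, so there is no extra dying tissue to supply degraded RNA, and direct disruption in Qiazol rapidly inactivates ribonucleases in both groups. Ethanol at 20 mM is only about 0.1% by volume, does not cleave RNA, and is negligible beside the ethanol used during column purification. It therefore provides no plausible difference in extraction or enzyme activity.

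Sonication could shear some RNA, but both groups receive the same minute on ice. Random priming and short amplicons also tolerate fragmentation well. As a rough illustration, one break per thousand bases leaves about 90% of 100-base targets intact, costing only about 0.15 cycle, and the reference would suffer similarly. A spurious twofold change would require about half the L1 targets to be lost selectively in one group, which nothing in this procedure suggests. Any constant difference in reverse transcription yield between L1 and 18S cancels between conditions, while differences in total input cancel within each sample.

The expected ΔCt, calculated as the L1 Ct minus the 18S Ct, is thus the same with and without ethanol. The comparison should give a ΔΔCt of approximately 0 and a fold change, 2 raised to the power of minus ΔΔCt, of approximately 1, with individual litters scattering around those values.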